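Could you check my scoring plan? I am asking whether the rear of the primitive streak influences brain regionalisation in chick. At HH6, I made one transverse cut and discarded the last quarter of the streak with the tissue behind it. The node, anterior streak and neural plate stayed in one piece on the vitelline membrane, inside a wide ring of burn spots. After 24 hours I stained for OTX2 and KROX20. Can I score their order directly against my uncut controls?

Yes, score them directly. Marker order becomes misleading when removing the node and streak leaves a slot that splits the neural plate. Under loose confinement, those halves can fold independently, collide and protrude backwards, placing OTX2 behind KROX20. Your cut lies well behind the neural plate and leaves its midline continuous. There are no separated halves to push together, and your wide ring is no reason to repeat the cultures.

1. Orient each specimen using its recorded axis and anatomical landmarks.
2. Code the images so that the scorer does not know the treatment, cropping out the posterior wound.
3. Record the presence of each marker, then their order wherever both appear.
4. Compare with controls of the same starting stage, culture time and ring size, counting each embryo once.
5. Report damaged or delayed embryos in both groups.

Expect OTX2 ahead of KROX20 in controls. If operated embryos match them, conclude that the removed tissue is unnecessary for coarse brain order from HH6 onwards. Since you retained the node, the result does not test its contribution.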